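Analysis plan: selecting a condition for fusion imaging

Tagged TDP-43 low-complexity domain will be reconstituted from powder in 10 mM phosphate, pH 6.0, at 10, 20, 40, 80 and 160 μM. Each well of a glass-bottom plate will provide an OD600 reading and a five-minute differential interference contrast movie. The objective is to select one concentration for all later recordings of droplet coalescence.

Turbidity arises from both droplet number and size. Because concentrated preparations can arrest as minute, nonfusing droplets, OD600 may fall as protein increases. We will therefore neither select the cloudiest well nor interpret low readings as proximity to saturation.

At matched age and pH, we will rank wells by mergers per contact, then by diameter. We anticipate a narrow optimum near 40 μM, although prior evidence is slight. Concentrated wells that appear clear or arrested will be diluted twofold with identical buffer. Larger droplets or higher turbidity within minutes will support working lower.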